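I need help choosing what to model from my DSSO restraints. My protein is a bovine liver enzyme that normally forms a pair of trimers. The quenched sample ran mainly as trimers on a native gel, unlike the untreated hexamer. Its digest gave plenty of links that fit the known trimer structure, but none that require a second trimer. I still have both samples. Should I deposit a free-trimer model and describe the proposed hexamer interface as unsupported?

A free-trimer model could assign your restraints to a particle that was never in the tube. After DSSO treatment, weakly paired halves can separate in a native gel while staying together in solution. The missing links do not confirm separation, because a small or lysine-free interface can yield none.

Establish the assembly state before modeling. Run your two samples over the same size-exclusion column in physiological buffer, loading similar concentrations. Pick a resin that resolves trimer, hexamer and dodecamer, and let the untreated peak mark the hexamer position.

If the treated protein elutes there, model a hexamer and state that the links leave the packing of its trimers undetermined. If you see a mixture, isolate well-resolved hexamer and repeat the digestion, since your present restraints pool several species. If only trimer remains, the treatment really disrupted the enzyme, and hexamer restraints will require a new preparation.

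Then check that most links span no more than about 26 Å between alpha carbons. In every case, avoid penalizing a candidate interface just because no link crosses it.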